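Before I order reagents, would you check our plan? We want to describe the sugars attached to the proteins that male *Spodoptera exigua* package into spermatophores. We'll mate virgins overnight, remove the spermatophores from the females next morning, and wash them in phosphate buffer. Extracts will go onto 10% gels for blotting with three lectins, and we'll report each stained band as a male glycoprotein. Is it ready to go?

Your detection method recognises a class of molecule without telling you who made it, and your sample will have spent hours inside a second animal. Under those conditions, anything of that class acquired from the surroundings is easily assigned to the original owner. A lectin will bind a suitable female glycoprotein as readily as a male one, and washing may not remove it. Meanwhile some male proteins may be degraded overnight. You could report bands that are hers and miss others that were his.

I'd change the collection first. It is natural to assume that a whole spermatophore requires a whole mating, but a male of this species finishes making it even if his mate is taken away after five minutes. Watch the pairs during the dark period, gently separate them at that mark, and leave each male in a clean container. Collect the completed spermatophore with clean forceps, rejecting damaged or partial ones, then snap-freeze it and extract with protease inhibitors.

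Run freshly dissected natural spermatophores and virgin female tracts alongside, as equivalence and purity still need checking. Include virgin male accessory glands too. Cleavage occurs even in spermatophores formed outside the female, which points to male proteases, so two stained bands could be pieces of a single glycoprotein.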